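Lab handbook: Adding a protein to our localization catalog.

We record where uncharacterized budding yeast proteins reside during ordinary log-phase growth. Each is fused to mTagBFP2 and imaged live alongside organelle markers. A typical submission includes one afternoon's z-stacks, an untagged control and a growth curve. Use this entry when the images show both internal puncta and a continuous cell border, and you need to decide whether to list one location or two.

1. Remake the fusion with GFP before listing the plasma membrane. Many mTagBFP2 fusions acquire a false border signal, which passes untagged controls, overlaps membrane markers and cannot be excluded by normal growth.
2. Retain the promoter, linker, terminus and copy number, so that any difference points to the fluorophore.
3. Image the two fusions together on at least three days, and log each day's fraction of cells with borders. The artifact is intermittent, so one afternoon settles nothing.
4. List the surface only if GFP reproducibly shows it too. Mark borders seen only in blue as probable artifacts, and untested ones as suspected artifacts. The problem's frequency is unknown, and some borders may be real.
5. Assess the puncta independently, because they often remain usable. In about 30 cells in each of three replicates, count puncta that share a z-section with a marker punctum and overlap it by more than half their area. Divide by total puncta per channel, using the channel with fewer puncta if brightness differs. Aim for above 44% with one organelle and below about 5% with others, counting late Golgi and early endosomes together.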